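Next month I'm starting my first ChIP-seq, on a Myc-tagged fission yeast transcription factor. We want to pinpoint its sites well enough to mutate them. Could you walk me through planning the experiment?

I'd do standard paired-end ChIP-seq and use motifs to choose the bases to mutate. Strong summits usually fall within about 50 bp of the site, which is often enough to single out one match.

First, confirm by western blot that the protein is expressed, ideally from its own locus, and check that the tagged strain behaves like wild type. Plan three biological replicates with inputs, under conditions where the factor is active. Include an untagged strain, because highly transcribed genes give convincing false peaks.

For each sample, grow 50 to 100 ml to an OD600 of about 0.5, fix in 1% formaldehyde for 15 minutes and quench with 125 mM glycine. Bead-beat cold with protease inhibitors, checking breakage under the microscope, then sonicate to 150 to 300 bp. Run a shearing time course now, since fragment size limits your resolution. Save 5% as input, and incubate the rest overnight with 2 to 5 µg of ChIP-validated anti-Myc, such as 9E10 or 9B11. Capture on protein G beads, wash, reverse crosslinks at 65°C overnight, treat with RNase and proteinase K, and purify.

If you know a likely target, check it by qPCR first, aiming for at least fivefold enrichment over untagged. If it is weak, try longer fixation or add a protein crosslinker such as EGS. Make libraries from 1 to 5 ng with a low-input adapter ligation kit and 10 to 12 cycles, and sequence 5 to 10 million pairs each. Ligation keeps the sonicated ends, so forward reads start left of the site and reverse reads start right of it, bracketing its position. Avoid on-bead tagmentation (ChIPmentation) here, as it can blur that position by favouring longer fragments and putting both strands' 5′ ends on both sides.

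Call summits with MACS3, setting the genome size to about 12.5 Mb, and run MEME-ChIP on 100 bp windows around reproducible ones. If motifs are clustered or absent, ChIP-exo or ChIP-nexus gives much finer resolution, though I'd attempt either with an experienced lab.

Finally, substitute three or four core bases at the native locus, preserving spacing, and confirm lost binding by ChIP-qPCR. Mutate neighbouring matches both singly and together, as they can compensate for each other.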